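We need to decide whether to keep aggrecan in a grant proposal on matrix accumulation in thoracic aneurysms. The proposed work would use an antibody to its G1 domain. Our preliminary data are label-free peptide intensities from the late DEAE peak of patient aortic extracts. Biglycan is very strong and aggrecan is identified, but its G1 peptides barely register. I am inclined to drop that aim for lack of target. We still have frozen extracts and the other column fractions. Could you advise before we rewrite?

Keep the aim open until you have measured G1 in the unfractionated extracts. Your antibody's target includes cleaved G1, whereas the late peak selects molecules that carry glycosaminoglycans. In aneurysmal aorta, enough G1 lacks those chains that its signal is expected to fall on fractionation. Proteoglycans overall gain only around threefold, and strong biglycan says nothing about G1 recovery.

Here is how I would reach the decision.

1. Retrieve matched extract, flow-through, early and late fractions for several patients. Dialyse the extract into the same pH 7.5, 150 mM NaCl buffer used for loading, so that it represents the column input.
2. Confirm the pools by absorbance at 280 nm and dimethylmethylene blue. The early peak should lie near 250–600 mM salt and the late peak near 650–900 mM.
3. Give every sample identical deglycosylation and trypsin treatment, and analyse the same peptide mass.
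4. Group intensities into 50-residue bins and draw log2(late/extract) along aggrecan. Use repeated-measures ANOVA with Bonferroni correction for the matched comparisons. Expect gaps where the chains attach. Avoid the software's protein total, since G3 tends to rise and can mask the drop in G1.
5. Estimate how much G1 your original analysis sampled. Its recovery is approximately the late/extract ratio multiplied by the fraction of total protein recovered. A hypothetical ratio of 0.4 with 15% protein recovery would mean you had examined only 6% of it.
6. Verify the separation by immunoblot. Versikine, the corresponding versican fragment, should favour extract and early fractions, with biglycan, decorin and large versican appearing late. Probe with your aggrecan antibody too.
7. Base the decision on G1 in the extract. A clear signal supports keeping the aim. If both peptides and blot are weak there, you have a sounder reason to drop it.

The expected direction rests on few patients, so do not rescale your existing values with an assumed loss factor.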